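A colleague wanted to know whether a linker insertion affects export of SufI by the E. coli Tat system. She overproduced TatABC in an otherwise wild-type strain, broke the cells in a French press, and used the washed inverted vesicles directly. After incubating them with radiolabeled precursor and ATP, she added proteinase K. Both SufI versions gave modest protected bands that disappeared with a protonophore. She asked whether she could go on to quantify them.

She can. The concern with a cell-free Tat assay arises when the translocase has been solubilized or purified and then rebuilt into proteoliposomes. Those vesicles carry too little of the glycolipid MPIase and give essentially no transport until it is fused back in. Her vesicles came straight from broken cells and were never dissolved, so they retain their own MPIase. Her strain also has normal control of its synthesis. No supplementation is needed, and modest bands are ordinary for this assay.

For each SufI version, she should subtract background and divide the protected signal by the input signal, correcting for the fraction of each sample loaded. Protected precursor and mature protein both count. She should compare the two versions on the same vesicle batch, at a time when transport is still increasing, and repeat with independent batches.

The protonophore result already supports energy-dependent uptake. Detergent during digestion, a twin-lysine signal mutant and vesicles lacking TatABC complete the usual controls. If those abolish protection, the comparison answers her question as planned.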